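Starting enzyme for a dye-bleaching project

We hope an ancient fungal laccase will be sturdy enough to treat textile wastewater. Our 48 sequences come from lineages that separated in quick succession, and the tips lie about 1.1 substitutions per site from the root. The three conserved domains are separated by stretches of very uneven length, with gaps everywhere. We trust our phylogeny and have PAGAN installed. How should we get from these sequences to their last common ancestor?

Best answer: Align with MAFFT E-INS-i (`--genafpair --maxiterate 1000`). In divergent, gappy families it tends to recover the root better than phylogeny-aware programs do. Feeding PAGAN your phylogeny is tempting, but even a correct guide tree can damage its deepest ancestors while improving shallower ones. PRANK does benefit from the tree, so use that pairing for a second alignment. Reconstruct from both, untrimmed, on your trusted phylogeny, and mark differences as uncertain. Distrust an unusually long laccase, since homologous residues split across columns can become spurious extras. This advice rests on simulations, so check close calls by simulating on your tree.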